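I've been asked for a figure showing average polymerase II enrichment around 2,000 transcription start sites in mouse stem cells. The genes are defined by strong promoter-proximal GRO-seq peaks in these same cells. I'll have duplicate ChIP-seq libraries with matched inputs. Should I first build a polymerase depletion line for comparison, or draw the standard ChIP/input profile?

Promoters differ structurally from their flanks, and a score can follow such a side difference instead of its intended target. Yeast volume gain, used as a clock, misleads because it also follows growth rate. In ChIP, open sites probably release DNA more readily, and active promoters can even exceed input without the target protein.

But that produces a false claim only where the protein isn't really concentrated. GRO-seq already places engaged polymerase at these very sites, without relying on chromatin shearing, and polymerase enrichment at start sites is known to survive division by input. A depletion line would answer a settled question. I'll process the libraries identically, sum reads across the sites and draw the standard profile.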